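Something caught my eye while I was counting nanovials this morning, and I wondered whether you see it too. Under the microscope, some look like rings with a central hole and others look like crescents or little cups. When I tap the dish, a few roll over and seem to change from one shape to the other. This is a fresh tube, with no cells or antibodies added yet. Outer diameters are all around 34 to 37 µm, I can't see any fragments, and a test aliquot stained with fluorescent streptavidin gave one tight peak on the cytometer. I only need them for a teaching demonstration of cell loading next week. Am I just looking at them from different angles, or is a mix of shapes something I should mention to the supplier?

You're just seeing them from different angles, and there's nothing to report to the supplier. A nanovial is a hydrogel sphere with a cavity open on one side. Looking along the opening, you see a ring, and from the side, you see a crescent or cup. Watching one change shape as it rolls confirms it, and your narrow size range and single streptavidin peak point to a uniform batch.

A few things will help next week's demonstration:

- Repeat the dish tap for the students. It explains the geometry nicely, and side views show whether a cell is inside the cavity or just lying on top.
- Start with about one cell per nanovial, using a coating that suits your cells, and allow one to two hours for attachment. Expect plenty of empty vials and some with two cells.
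- Rinse the sample on a 20 µm strainer to remove loose cells, then invert it and wash the nanovials off.
- Stain the cells with calcein AM so they stand out against the clear gel.

Keep the stock at 4°C until then, and use low-binding tubes and tips to limit losses. If the class is short, load a batch that morning so you have a finished sample to show.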